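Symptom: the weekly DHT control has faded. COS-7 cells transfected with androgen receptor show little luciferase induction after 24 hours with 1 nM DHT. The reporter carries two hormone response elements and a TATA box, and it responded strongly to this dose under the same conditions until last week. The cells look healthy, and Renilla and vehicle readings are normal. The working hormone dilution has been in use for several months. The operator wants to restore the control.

Prepare fresh 1 nM DHT and test it beside the old dilution and vehicle on one plate. If induction returns, discard the old dilution. Otherwise, check the hormone stock, plasmids and receptor expression.

Weak induction at 1 nM can be normal with a natural PSA promoter, which may need much more hormone than receptor affinity suggests. Experience varies among labs, so check any such construct with a dose series. This tandem-element reporter, however, has already worked at this dose in these cells. Promoter choice cannot explain the loss, and routine reagent troubleshooting applies.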